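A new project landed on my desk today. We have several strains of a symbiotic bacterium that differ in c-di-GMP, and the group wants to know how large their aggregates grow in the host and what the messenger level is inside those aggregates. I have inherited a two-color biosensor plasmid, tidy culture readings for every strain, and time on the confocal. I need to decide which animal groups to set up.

The natural plan is to read size and c-di-GMP from the same sensor-carrying cells, but the strain that induces the sensor hardest may stop aggregating normally in the host. I would lose both measurements, and tidy culture data would not warn me. How often this happens is unknown, so I need my own check. I will give separate animals GFP-only versions, matching dose and timing, and take all morphology from those. Starting with the brightest responder, I will accept sensor readings only for strains whose aggregate area, number and compactness match that constitutive reference.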